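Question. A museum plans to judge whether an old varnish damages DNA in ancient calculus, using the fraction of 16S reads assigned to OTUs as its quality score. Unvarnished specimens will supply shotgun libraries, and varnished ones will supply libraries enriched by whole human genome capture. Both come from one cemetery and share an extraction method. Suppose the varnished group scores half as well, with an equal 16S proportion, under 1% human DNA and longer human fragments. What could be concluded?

Model answer. A measure of processing success is being read as a measure of specimen condition, although the groups are processed differently. Such a score reflects everything that happens between specimen and result. Agreement on earlier, looser measures cannot show that the processing is harmless to a later, stricter one.

Here varnish coincides completely with capture. The comparison is likely to be biased against the varnished specimens, and the museum could dismiss a useful collection as damaged. Nothing about the varnish follows from this result.

Whole human genome capture can by itself cut the assigned fraction of calculus 16S reads by about half. It does so even when the 16S proportion is maintained, human content remains below 1% and human fragments lengthen, so none of those observations excludes it. The cause is unknown. Reads that are still assigned give similar phylum profiles, so a low score need not signal a distorted community either.

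The museum should sequence uncaptured portions of the varnished libraries and score both groups through one pipeline. If capture explains the gap, it should close. Comparing several varnished libraries with their own captured versions would also measure how much of the loss belongs to capture.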